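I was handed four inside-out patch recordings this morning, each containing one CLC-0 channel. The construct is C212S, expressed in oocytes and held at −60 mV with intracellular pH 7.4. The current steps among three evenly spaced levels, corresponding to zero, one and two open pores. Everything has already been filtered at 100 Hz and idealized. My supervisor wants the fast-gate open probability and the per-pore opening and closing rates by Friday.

Can I count all the zero-current time as fast gating? That goes wrong when the slow gate keeps shutting both pores, as it does in Y512A, or more often at pH 5. Those closures inflate the closed time and lower the apparent open probability and opening rate, so events beyond about five fast closed-time constants have to be removed.

These patches, though, are C212S at pH 7.4 and −60 mV, where slow closures are essentially absent. I will analyze the whole records in the ordinary way.

For each patch I need the total times T₀, T₁ and T₂ at the three levels, and the counts Nᵢⱼ of steps from level i to level j. The open probability is Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). The opening rate is α = (N₀₁ + N₁₂)/(2T₀ + T₁), and the closing rate is β = (N₂₁ + N₁₀)/(2T₂ + T₁).

As always, I will compare the occupancies with (1−Po)², 2Po(1−Po) and Po², and correct for missed events if dwells approach the filter's dead time. Then I can send the numbers.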